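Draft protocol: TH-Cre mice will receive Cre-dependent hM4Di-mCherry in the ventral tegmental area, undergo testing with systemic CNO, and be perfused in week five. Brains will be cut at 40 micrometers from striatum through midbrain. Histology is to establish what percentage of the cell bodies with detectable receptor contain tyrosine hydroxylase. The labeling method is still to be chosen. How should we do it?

Comments: The obvious choice is to stain the tag, which reveals only the parts of a neuron where its partner protein builds up. That matters when tracing outputs, since this fusion can leave dorsal striatal axons faint, probably through uneven trafficking, although systemic CNO could still inhibit them.

Those axons may be faint in these mice too. However, the percentage requested is counted entirely among receptor-positive cell bodies, so a missed axon changes neither numerator nor denominator. The tag is the right label.

1. Co-stain regularly spaced midbrain sections for mCherry and tyrosine hydroxylase.
2. Collect confocal stacks across the injected area.
3. Mark the mCherry-positive cell bodies, score each for tyrosine hydroxylase, and report the percentage per mouse.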